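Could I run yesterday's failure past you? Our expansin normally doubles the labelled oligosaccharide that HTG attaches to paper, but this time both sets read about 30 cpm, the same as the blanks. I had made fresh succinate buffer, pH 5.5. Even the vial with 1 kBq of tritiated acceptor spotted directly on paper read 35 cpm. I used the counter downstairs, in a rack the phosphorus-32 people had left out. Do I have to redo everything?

Probably not, so keep the vials and recount them on a tritium programme. On many counters, a flag or clip on the rack selects the protocol, so you very likely counted in a phosphorus-32 window that excludes nearly all of tritium's weak pulses.

Your directly spotted vial is the giveaway. One kBq is 60,000 dpm, which should give thousands of cpm even at the poor efficiency of tritium on paper. That vial depends on neither the enzyme nor the expansin, so the new succinate buffer cannot explain its reading.

Put the spotted vial, a blank and the counter's sealed tritium standard in a rack with the correct flag, check that the printout names tritium, and count for a minute each. Your usual counter would be even better, if it's available.

- If both the standard and your spot count well, recount the whole set and use those numbers. A few days' delay costs nothing with tritium's 12-year half-life.
- If the standard counts but your spot doesn't, check that scintillant was added and was your usual cocktail. With a water-immiscible cocktail, the papers must also be thoroughly dry. You can usually rescue them by drying in a fume hood and adding fresh scintillant.
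- If the scintillant is fine but the spot stays at background, count an aliquot of acceptor stock directly in a water-miscible cocktail. No counts there would suggest the wrong tube or a dilution error, and that would mean repeating the experiment.
- If even the standard reads background, the settings or the instrument are still at fault, so use another counter.

The buffer and HTG only become suspects if the spot recovers while both reaction sets stay at blank level. In that case, check the pH and compare old and new buffer in a few reactions first. For future runs, put the spotted vial in the first position so that a counting problem shows up immediately.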